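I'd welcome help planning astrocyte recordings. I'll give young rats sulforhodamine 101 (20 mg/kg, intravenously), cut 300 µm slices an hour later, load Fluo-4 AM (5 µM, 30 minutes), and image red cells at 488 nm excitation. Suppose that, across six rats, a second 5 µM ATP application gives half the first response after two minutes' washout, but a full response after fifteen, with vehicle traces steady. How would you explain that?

Fluo-4 reports free cytosolic calcium, which ATP at 5 µM raises in astrocytes mainly through P2Y receptors and IP3-dependent release from stores. If the cells did not adapt, the two applications should give similar peaks at either interval.

Sulforhodamine could conceivably alter calcium signalling or contribute fluorescence. However, it is weakly excited at 488 nm and emits mostly outside a green detection band, and tissue exposure after intravenous dosing should be modest. More importantly, it is present during both applications. A steady effect could scale both responses, but would hardly halve one at two minutes and spare it at fifteen.

Bleaching, indicator leakage or deteriorating slices could also shrink a second response. These losses would persist or worsen with time, so full recovery and steady vehicle traces argue against them.

The likeliest explanation is reversible desensitisation of the ATP response, through P2Y receptor desensitisation, incomplete refilling of calcium stores, or both. The recordings do not separate these mechanisms. Applying an agonist for another Gq-coupled receptor, such as phenylephrine, two minutes after ATP would help: a preserved response favours receptor-specific desensitisation, whereas a reduced one favours depleted stores or another shared step. For comparisons needing a recovered response, fifteen minutes is a suitable washout.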